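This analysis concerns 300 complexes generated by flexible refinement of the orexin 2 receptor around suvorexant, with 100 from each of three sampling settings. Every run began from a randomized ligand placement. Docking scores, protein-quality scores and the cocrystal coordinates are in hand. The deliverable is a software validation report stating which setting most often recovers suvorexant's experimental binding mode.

We will judge complexes by agreement with the crystal pose. That criterion is unreliable when choosing empty pockets for virtual screening, where unusual poses can yield the best models and diverse candidates need benchmarking. Here pose recovery is itself the endpoint, so the standard comparison applies.

After aligning pocket backbones, we will calculate symmetry-corrected ligand heavy-atom RMSD and count values of 2 Å or less as successes. Flipped poses beyond that threshold will count as failures. For each setting, we will report the success fraction, its confidence interval and recovery of the crystallographic contacts.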